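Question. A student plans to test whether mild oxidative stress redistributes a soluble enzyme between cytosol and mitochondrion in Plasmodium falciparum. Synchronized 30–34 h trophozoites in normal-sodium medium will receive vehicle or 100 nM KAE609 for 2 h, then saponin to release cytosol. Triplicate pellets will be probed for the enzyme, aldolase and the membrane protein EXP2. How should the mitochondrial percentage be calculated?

Model answer. Any calculation assumes that a treatment sufficient for the control is sufficient for the target. When sensitivities differ, whatever responds weakly gets counted with whatever cannot respond at all. For example, a stain checked on tumour cells rich in a marker scores most marker-poor tumour cells as negative.

Here aldolase is the readily detected responder, and cytosolic enzyme that fails to escape gets counted as mitochondrial. The percentage could be inflated in both groups, obscuring a real shift. Correcting for residual aldolase would not help, because aldolase can leave completely while another cytosolic enzyme partly remains. Why they differ is unknown.

The student should therefore add a 2 h treatment at 1 µM, which can complete release while mitochondrial signal persists. The saponin lot must release aldolase only after drug, and lingering aldolase calls for checking stage and saponin before dose. In both stressed and unstressed cells, a leaderless enzyme should disappear and a soluble mitochondrial marker remain. Retention is then enzyme/EXP2 at 1 µM divided by the matching vehicle ratio. If it is still dropping between doses, further doses must establish a plateau before any percentage is reported.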